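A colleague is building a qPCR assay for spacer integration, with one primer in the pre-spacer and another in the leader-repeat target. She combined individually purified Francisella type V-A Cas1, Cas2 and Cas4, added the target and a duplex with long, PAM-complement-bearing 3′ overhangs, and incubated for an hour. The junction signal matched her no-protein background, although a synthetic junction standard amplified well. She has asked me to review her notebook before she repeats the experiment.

The natural next move is to add more enzyme, warm the reaction to 37 °C or try manganese. None of these is an established rescue, and each leaves the likely cause in place. Her Cas4 never had the DNA to itself. Although Cas1 stimulates Cas4 in some type I systems, here it can abolish cleavage even when Cas4 is in severalfold excess. The untrimmed duplex then yields no detectable integration.

I recommend repeating the experiment in stages.

1. Prepare 20 mM HEPES (pH 7.5), 25 mM KCl, 10 mM MgCl₂, 10% DMSO, 0.01% Tween 20 and 1 mM DTT. Without reductant, Cas4 will not work.
2. Using labelled duplex on a gel, find a Cas4 dose and time that leave a lasting shortened band. The best substrates are 27–29 nucleotides overall with overhangs of 4–6. Overhangs under 3 prevent full-site integration.
3. Incubate 10 nM duplex with Cas4 alone, starting from 5 µM for 30 minutes at 18 °C. This is the essential change, and nanomolar enzyme is unlikely to achieve it.
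4. Add Cas1 to 1 µM, Cas2 to 5–10 µM and target to 150 nM. Hold at 30 °C for 30 minutes.
5. Stop with EDTA and proteinase K, then purify the DNA for qPCR.

She should run her original mixture and a Cas4-free reaction in parallel, plus a pre-trimmed duplex with Cas1–Cas2 to verify the integrase. Comparing cleavage with and without Cas1 will show whether Cas4 is inhibited or simply dead. A catalytic mutant will check for stray nucleases. Co-expressing and co-purifying the three proteins is another route if staging proves awkward.

The order effect has only qualitative gel support, so her parallel reactions matter. One amplified junction also cannot prove full-site integration. She needs a hairpin target and denaturing PAGE for that, and sequencing to establish PAM removal and orientation.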